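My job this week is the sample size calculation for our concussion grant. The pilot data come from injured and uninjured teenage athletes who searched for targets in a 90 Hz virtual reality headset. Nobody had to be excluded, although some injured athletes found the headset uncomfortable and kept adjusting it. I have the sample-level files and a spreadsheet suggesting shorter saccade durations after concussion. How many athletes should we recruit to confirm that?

I should re-estimate the pilot difference with percent invalid samples as a continuous covariate before calculating any sample size. Fiddling with a headset interrupts tracking, and with roughly five samples per saccade, even slight loss can shorten measured durations. That remains an artifact even if concussion causes the fiddling, so the spreadsheet could have us recruiting to confirm a tracking fault.

I will calculate loss per athlete during the search, compare groups by rank-sum test, and plot duration against loss to check overlap. Next I will fit `duration ~ group + age + sex`, with and without `percent_invalid`. Both group estimates and the loss slope go in the grant with confidence intervals.

For 80% power at two-sided 5% significance, each group needs about `16 × SD² / difference²` athletes, using the residual SD. Halving the difference quadruples recruitment, and correlation between group and loss raises it further.

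Adjustment could also remove real effects of injury severity, so I will show both scenarios. If the difference does not survive, or losses do not overlap, I will call the pilot inconclusive and plan around the smallest clinically useful difference.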